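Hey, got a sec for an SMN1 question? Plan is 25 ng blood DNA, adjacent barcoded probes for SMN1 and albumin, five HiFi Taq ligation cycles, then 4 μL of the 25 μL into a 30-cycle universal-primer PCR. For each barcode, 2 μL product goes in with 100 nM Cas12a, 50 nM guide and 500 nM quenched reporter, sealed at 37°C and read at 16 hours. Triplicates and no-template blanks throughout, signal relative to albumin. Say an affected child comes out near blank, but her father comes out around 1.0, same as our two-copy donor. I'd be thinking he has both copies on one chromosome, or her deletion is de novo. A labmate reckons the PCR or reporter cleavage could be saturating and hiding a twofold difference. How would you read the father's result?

Your labmate's idea can be checked with rough numbers. In 25 ng of DNA there are about 7,500 copies of a two-copy locus, so five ligation rounds and your transfer put up to several thousand templates into the PCR. Thirty cycles should bring that near plateau. Co-amplification with universal primers may preserve the SMN1-to-albumin ratio, but the Cas12a step then has to report it.

Two microlitres of that product plausibly activates nanomolar Cas12a or more. Even 5 nM active enzyme needs only 100 turnovers to consume 500 nM reporter, which should take minutes to a few hours. By 16 hours, one-copy SMN1, two-copy SMN1 and albumin will all have reached the same ceiling, giving ratios near 1.0. The child's blank-level result supports specificity against SMN2, but says nothing about distinguishing one copy from two.

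I'd read the father as having at least one SMN1 copy, and most likely as an ordinary one-copy carrier whose signal saturated. A 2+0 arrangement or a de novo deletion is much rarer, and this result favours neither. Read initial cleavage rates on diluted product, reduce PCR cycles if needed, and confirm that a known carrier gives about 0.5. Get his dosage by MLPA or digital PCR before saying anything about recurrence risk.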